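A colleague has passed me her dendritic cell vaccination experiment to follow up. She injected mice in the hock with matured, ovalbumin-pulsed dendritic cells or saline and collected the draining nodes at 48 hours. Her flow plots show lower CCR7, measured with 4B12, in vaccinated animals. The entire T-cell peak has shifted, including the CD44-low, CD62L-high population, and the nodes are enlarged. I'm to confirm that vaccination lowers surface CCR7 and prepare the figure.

The naive cells have shifted too, and that catches my eye. Very few should recognize ovalbumin, so something in their surroundings is a likelier cause than antigen-driven differentiation. Mature dendritic cells can make CCL19, and CCL19 on the receptor reduces 4B12 binding. These T cells may have kept all their surface CCR7. Direct staining can't tell me, so the figure needs stripped and unstripped cells side by side.

I shouldn't assume this works in our hands, given the thin evidence and uneven experience elsewhere. My pilot will use saline-group cells, with or without CCL19 loading on ice, exposed for 15–60 seconds to ice-cold 0.2 M acetic acid in 0.5 M NaCl. Provided loading dims them, I'll adopt the earliest time that reverses it while leaving survival, lineage staining and the unloaded cells' CCR7 intact.

For the real comparison, I'll prepare nodes cold and skip any warm recovery, which would confuse ligand release with recycling. Each vaccinated and saline mouse supplies an acid tube and a mock tube, both with their own fluorescence-minus-one controls. Acid comes before antibody. As soon as time is up, I'll flood the cells with cold buffered medium and wash twice. Then I'll stain all tubes alike, viability dye included, staying cold if brightness permits.

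Comparing naive with naive and memory with memory, I'll subtract background from each median to get S. The figure will show both signals and each animal's 1 − S(mock)/S(acid), labeled as a rough masking index. My main test is whether stripping alters the vaccination effect.

Recovery to washed saline levels would support occupancy. Convergence through falling saline signal would suggest I've damaged the cells. A leftover deficit would send me to permeabilized staining and Ccr7 mRNA, since internalization or lower synthesis could be happening as well.

Measuring nodal CCL19, or transferring CCL19-deficient dendritic cells, would test the cause. Before attributing the large nodes to retention, I'd also want cell counts and an egress measurement.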